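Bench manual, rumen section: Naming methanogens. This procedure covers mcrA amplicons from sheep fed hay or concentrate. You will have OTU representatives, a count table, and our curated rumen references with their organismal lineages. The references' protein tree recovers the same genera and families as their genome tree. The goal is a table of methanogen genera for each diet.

Use the ordinary lineages. Prefixing ranks with gene clades helps when a gene's history conflicts with taxonomy, as nrfA's does, scattering classifier votes among unrelated taxa. Here the two trees agree, so prefixes would add little.

1. Train the naive Bayesian classifier on the references as supplied, because similar sequences already share names.
2. Classify the representatives at your usual bootstrap cutoff, such as 80, to exclude weak assignments.
3. Sum counts by genus and compare diets, retaining unresolved OTUs at their deepest supported rank so that totals remain complete.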